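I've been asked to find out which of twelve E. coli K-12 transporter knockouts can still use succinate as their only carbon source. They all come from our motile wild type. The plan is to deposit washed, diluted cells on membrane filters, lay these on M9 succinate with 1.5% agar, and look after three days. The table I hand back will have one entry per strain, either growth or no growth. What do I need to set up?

Colonies grown from single cells on filters can owe their shape partly to flagella, even when the agar is hard. There is a motile K-12 strain whose colonies come out asymmetric that way and become symmetric once fliC is deleted. If I were measuring curvature or roundness, I would therefore plan on a ΔfliC parent, because ragged outlines could conceal the differences between mutants.

But my table only says whether anything grew. A crooked colony and a circular one both earn a yes, and an empty filter earns a no. Rebuilding twelve strains to tidy their outlines would buy me nothing.

What I do need is a trustworthy yes and no. I'll put each strain on glucose to show that the inoculum is alive, and on medium without added carbon to see how much growth comes from carryover or the agar. The wild type on succinate will show that the test plates work. I'll pour those three media and score the existing knockouts against their motile parent.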